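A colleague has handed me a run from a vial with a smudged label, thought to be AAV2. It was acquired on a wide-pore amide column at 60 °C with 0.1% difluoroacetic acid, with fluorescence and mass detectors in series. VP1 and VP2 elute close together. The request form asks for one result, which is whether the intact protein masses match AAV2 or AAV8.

A hot column would worry me if I were counting copies from fluorescence areas. In amide-HILIC, overlap at 60 °C can about halve AAV2's apparent VP1:VP2 ratio, which is why that measurement belongs near 25 °C. This request depends only on masses, however, and the spectrometer distinguishes those even when proteins coelute. The existing run is suitable. I will deconvolute the spectra, compare the VP1, VP2 and VP3 masses with those expected for each serotype, and report the match without reinjecting.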